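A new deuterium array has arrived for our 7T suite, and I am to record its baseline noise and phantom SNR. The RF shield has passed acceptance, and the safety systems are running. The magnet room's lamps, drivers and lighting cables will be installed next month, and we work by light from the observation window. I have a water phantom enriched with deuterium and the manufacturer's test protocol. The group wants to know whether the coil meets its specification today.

I will run the standard noise and SNR measurements with the room as it is. Lighting becomes a concern when drivers or power supplies stay energised behind a switch that appears to be off. In such a room, I would need a reference with the lighting breaker off. Here none of that hardware has been fitted, so there is no lighting circuit to isolate, and an ordinary closed-door noise scan is the right baseline.

1. I will position the phantom as the manufacturer specifies, let it settle, and check tuning and matching at about 46 MHz. I will note its position and temperature so that the measurement can be reproduced.
2. I will close the RF door, shim, set the frequency and calibrate the flip angle.
3. With transmission disabled, I will record deuterium noise at the gain and bandwidth used for the signal scan. Several repeats will show whether it drifts.
4. I will inspect each channel's standard deviation and spectrum, along with the covariance between channels. Unexpected spikes would send me to the door seal and any powered equipment. A single noisy channel would make me check its connections and preamplifier.
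5. I will acquire the phantom signal with the prescribed sequence, leaving the loading and room unchanged. The noise scan will then describe the conditions under which I combine the channels.
6. I will calculate SNR using the manufacturer's definition and processing, since filtering and channel combination affect the number. Then I will repeat the acquisition and compare both values with the specification.

If the noise is stable and the SNR meets the stated limit, I can pass the coil. I will save the raw data, settings and a description of the room with the report. Next month's installation will call for a fresh noise check, but it gives me no reason to delay today's answer.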